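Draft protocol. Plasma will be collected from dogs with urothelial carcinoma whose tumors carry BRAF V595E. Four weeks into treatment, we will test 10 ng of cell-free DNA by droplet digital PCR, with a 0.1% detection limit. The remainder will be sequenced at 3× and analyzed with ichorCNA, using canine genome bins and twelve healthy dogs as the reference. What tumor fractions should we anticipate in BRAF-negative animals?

Comments. Any forecast here would use one mutation to speak for all tumor DNA, and would trust software at the bottom of its range. A lone marker can go undetected while the rest remains, and an uncalibrated low reading may say more about the method than the specimen.

In human plasma, driver-negative samples can show considerable genome-wide signal. Separately, ichorCNA settles near 5% in some datasets and reads below 3%, or zero, in many others, for reasons still untested. Both are only suspicions in dogs. Still, predicting "under 0.2%" could lead you to discard true signal, while reading a plateau literally would make responding dogs look resistant.

Do not derive a maximum from the BRAF result. Allow for a low cluster of uncertain height and occasional values in the tens of percent, and add these steps.

1. Sequence further healthy dogs beyond the twelve, plus affected dogs independently known to have low burden. Use both groups to set the floor.
2. Plot ichorCNA against positive BRAF fractions. Label any flat region unquantifiable, and never equate zero with tumor-free.
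3. Treat negatives far above the floor as plausibly real. At 10% tumor fraction, 10 ng should contain about 150 copies of a heterozygous mutation, too many to miss by chance.
4. Compare those dogs' copy number profiles with their tumors. A true signal should share gains and losses.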